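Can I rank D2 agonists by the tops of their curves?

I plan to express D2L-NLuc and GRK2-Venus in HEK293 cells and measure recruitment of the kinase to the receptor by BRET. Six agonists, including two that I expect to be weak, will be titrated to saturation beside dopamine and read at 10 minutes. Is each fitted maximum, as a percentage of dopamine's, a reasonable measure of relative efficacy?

Curves like these arise as activated receptors draw in labelled kinase, with stronger agonists recruiting more at saturation. Height can mislead in a different assay, GαoA BRET with overexpressed D2, where even feeble agonists can equal dopamine. That varies by lab, so anyone using GαoA should check with aripiprazole.

Your acceptor is on GRK2, however, and in GRK2 recruitment partial agonists level off below dopamine. Go ahead as planned: subtract vehicle, fit each curve, divide its span by dopamine's, and rank the six by those percentages.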